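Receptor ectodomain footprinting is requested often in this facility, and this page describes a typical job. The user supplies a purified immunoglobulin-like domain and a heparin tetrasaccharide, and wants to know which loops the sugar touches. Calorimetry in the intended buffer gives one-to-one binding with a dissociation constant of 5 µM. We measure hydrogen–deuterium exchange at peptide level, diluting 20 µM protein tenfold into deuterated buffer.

1. Check what the ligand can bind. Full-length heparin can load several proteins onto a chain, producing widespread protection and poor peptide recovery. Such jobs start at about five proteins per chain. This ligand is four sugars long and binds a single protein, so use ordinary ligand excess. Rationing it would leave most of the protein unbound.

2. Calculate the dose for the labeling reaction, because that is where occupancy matters. For a bound fraction f, total ligand equals f × protein concentration + Kd × f/(1 − f). With 2 µM protein and a target of 0.95, this is 1.9 + 95, so use 100 µM.

3. Preincubate the 20 µM protein with 120 µM sugar, and include 100 µM sugar in the deuterated buffer. This keeps occupancy from dropping on dilution.

4. Match salt, pH and temperature to the calorimetry conditions, and prepare a sugar-free control the same way. Salt alters affinity, while pH and temperature also alter exchange rates.

5. Pilot one short labeling time in both states. Experience with heparin ligands varies among laboratories, so confirm for yourself that coverage is retained and isotope envelopes are readable.

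6. Collect triplicates at 15 seconds, 2 minutes, 20 minutes and 2 hours. A broad range captures both flexible loops and more stable structure.

7. Quench at pH 2.5 near 0 °C, then digest and separate promptly with identical timing. This keeps back-exchange low and comparable.

8. Subtract free from bound uptake for each shared peptide, and accept differences that clearly exceed replicate scatter. Agreement among overlapping peptides strengthens an assignment.

9. Place protected segments on the electrostatic surface. A basic patch supports direct contact, whereas protection elsewhere may reflect a conformational change. Recommend mutagenesis for any site on which the user's conclusions depend, since exchange alone cannot prove contact.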